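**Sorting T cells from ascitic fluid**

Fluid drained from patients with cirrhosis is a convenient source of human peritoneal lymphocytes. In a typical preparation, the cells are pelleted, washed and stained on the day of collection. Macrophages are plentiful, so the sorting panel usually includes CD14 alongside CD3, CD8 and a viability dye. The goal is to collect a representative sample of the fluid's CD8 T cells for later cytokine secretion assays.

Resist clearing the macrophages with a CD14-negative gate. Roughly a quarter of ascitic CD8 T cells may bear CD14, seemingly transferred from myeloid cells. Rejecting them reduces yield and can deplete vigorous cytokine producers, to a different degree in each patient.

Instead, block Fc receptors, assign CD14 an unshared fluorochrome, and sort all live CD3-positive, CD8-positive cells within lymphocyte scatter and stringent singlet gates. View CD14 afterwards, placing the threshold with a fluorescence-minus-one tube. Experience varies among laboratories, so note the positive fraction in each fresh preparation to learn what exclusion would cost locally.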